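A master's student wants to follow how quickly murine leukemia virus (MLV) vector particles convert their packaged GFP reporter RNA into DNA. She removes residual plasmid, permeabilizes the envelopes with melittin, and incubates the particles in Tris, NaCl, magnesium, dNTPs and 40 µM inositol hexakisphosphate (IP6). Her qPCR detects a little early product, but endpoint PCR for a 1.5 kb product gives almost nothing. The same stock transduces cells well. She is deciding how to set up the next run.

**1. What should she change first?**

She should add millimolar ribonucleotides, because dNTPs and IP6 alone support little synthesis in these particles, especially of long DNA. Using neutralized stocks, she can supply final concentrations of 6.7 mM ATP, 1.75 mM GTP, 0.7 mM UTP and 0.18 mM CTP. Either ATP or CTP by itself at 6.7 mM also serves. She should use 3.3 mM MgCl₂, retain the IP6 and incubate for 10 hours at 37 °C.

**2. Would making the cores more stable work just as well?**

It would not. GTP, UTP and extra IP6 all stabilize cores, yet none restores full synthesis. IP6 above about 160 µM actually lowers yield in the complete mix. She must therefore choose conditions by the DNA they produce.

**3. How can she confirm the explanation?**

She should compare reactions with and without ribonucleotides, measuring early, intermediate and late DNA against a no-dNTP background. This matters because the mechanism is unknown and the requirement is established in only one MLV buffer system.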